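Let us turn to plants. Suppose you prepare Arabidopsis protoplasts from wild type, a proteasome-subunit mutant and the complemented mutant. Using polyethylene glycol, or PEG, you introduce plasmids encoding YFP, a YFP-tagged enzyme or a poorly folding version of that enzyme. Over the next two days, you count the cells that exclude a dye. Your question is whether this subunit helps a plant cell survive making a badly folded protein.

Most of you would set YFP to one hundred percent in each genotype. But YFP is also a protein that the cell must fold and eventually clear, and a proteasome mutant may struggle with that load. Imagine that it kills half the mutant cells. You have just relabelled half-dead as fully healthy, and erased the benefit of complementation along the way.

So give every genotype a sample treated with PEG and no plasmid. Inspect its survival, because PEG may treat genotypes unequally. Then divide the live fraction for each plasmid, YFP included, by that genotype's PEG-only fraction. Score fluorescent cells where you added DNA, and check the conclusion again with all samples scored alike.

Now look at YFP. If it sits near one in all three genotypes, you may divide by it. If it drops, keep the PEG baseline and plot every construct. A drop that complementation repairs points to protection from expression in general. To implicate misfolding, the faulty enzyme must do worse than the normal one.

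This warning rests on limited work in animal cells, so measure it in your protoplasts before assuming it.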